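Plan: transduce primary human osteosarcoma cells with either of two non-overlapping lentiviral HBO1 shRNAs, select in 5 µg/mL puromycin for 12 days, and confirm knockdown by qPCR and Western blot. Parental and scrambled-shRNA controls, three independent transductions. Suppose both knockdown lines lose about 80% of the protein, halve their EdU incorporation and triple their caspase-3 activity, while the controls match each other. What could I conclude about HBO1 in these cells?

I start with what lentiviral knockdown and selection were worked out on: robust, fairly uniform, continuously dividing cell lines. The method assumes that cells can be transduced, process hairpins, and tolerate selection without ageing or changing much. Primary osteosarcoma cultures can be more fragile and mixed, so twelve days in puromycin might stress them or enrich a subpopulation. To explain this result, though, that would have to halve DNA synthesis and triple caspase activity only in the HBO1 groups. The scrambled cells undergo the same infection and selection and still match the parental cells, while the 80% protein loss shows that the silencing machinery works. This material appears to have the properties the method needs.

Next I wonder whether the hairpins silence other genes. They can, mainly through short seed matches, and a scrambled control cannot reveal effects specific to another sequence. But two non-overlapping hairpins should have largely different unintended targets. Each would have to hit something else that produces the same two changes, at similar magnitudes, while also depleting HBO1 equally. Reduced growth is a fairly common off-target outcome, so that isn't impossible, but it is much less likely than the shared target being responsible. It also fits HBO1's established roles in histone acetylation and replication licensing. Rescue with an shRNA-resistant construct would strengthen the case, but I don't need it to draw a reasonable conclusion.

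I would conclude that HBO1 supports proliferation and survival in these cultured osteosarcoma cells: removing about 80% of it roughly halves EdU incorporation and triples caspase-3 activity, consistent with increased apoptosis. That conclusion concerns the HBO1 protein in this culture, leaving open whether its acetyltransferase activity is responsible and whether other patients' tumours behave alike.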